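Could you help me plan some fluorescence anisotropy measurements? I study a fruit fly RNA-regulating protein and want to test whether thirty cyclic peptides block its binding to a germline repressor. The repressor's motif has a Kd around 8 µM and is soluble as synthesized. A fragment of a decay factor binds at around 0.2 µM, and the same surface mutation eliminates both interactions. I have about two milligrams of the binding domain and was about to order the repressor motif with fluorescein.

Change the order so that the fluorescein goes on the decay factor fragment, keeping its tested boundaries, and buy the repressor motif unlabeled. The mutation suggests they share a site. At 0.2 µM protein, about half of a dilute decay factor tracer would be bound, compared with only a few percent of the repressor motif. Making up that gap would consume your protein and blunt apparent inhibition. The motif's present solubility also does not guarantee solubility with a dye.

Check that the new tracer dissolves, and measure its Kd by protein titration. For half binding, total protein equals Kd plus half the total tracer, or 0.21 µM if the Kd holds and you use 20 nM tracer.

Next, titrate unlabeled repressor motif to about 160 µM, twenty times its expected inhibition constant. Proceed only if anisotropy falls sigmoidally toward the free-tracer value. Fit this control and your cyclic peptides with the full competitive equilibrium.

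Confirm promising peptides by repressor pull-down. They may block both partners, and repressor-selective ones could escape detection.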